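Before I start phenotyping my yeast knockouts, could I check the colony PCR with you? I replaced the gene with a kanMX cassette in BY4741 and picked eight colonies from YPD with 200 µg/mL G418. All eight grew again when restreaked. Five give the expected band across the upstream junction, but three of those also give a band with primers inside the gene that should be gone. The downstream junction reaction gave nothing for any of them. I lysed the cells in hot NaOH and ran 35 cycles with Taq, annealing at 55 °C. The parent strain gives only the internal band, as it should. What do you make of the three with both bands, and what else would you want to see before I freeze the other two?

My best bet is that the three carry a correctly targeted cassette plus a surviving copy of the gene. That could be a mixed colony or, particularly if you tested single colonies from the G418 restreak, a duplication or diploid with only one copy replaced. If the internal band is faint, carryover from dead, untransformed cells is likelier, since 35 cycles will detect very little DNA. Streak to single colonies on G418 and retest a few alongside a water control. Mixtures and carryover will resolve, whereas an extra copy will persist, and I'd drop those clones.

The other two look promising, but I'd want the downstream junction before phenotyping. Failure in all eight points to the PCR itself. Check that the cassette primer faces outward and matches your kanMX version, and that the genomic primer faces back toward it from outside the homology arm. Then try a 50 to 60 °C gradient with one minute per kb of extension and no more than 1 µL of lysate in 25 µL. If that fails, use cleaner DNA from a lithium acetate/SDS prep and order new primers for a product of about 500 bp.

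I'd also amplify across the whole locus with the two flanking primers. You want a single band of about 1.5 kb plus flanks, with no parental band. If the alleles are similar in size, digest or sequence the product. Running this on the parent also tests your downstream genomic primer. Repeat the internal PCR on the same DNA, with an unrelated locus as a positive control.

Freeze both now in 15% glycerol, marked as provisional. Patch them on YP glycerol to catch petites, bearing in mind that some deletions impair respiration themselves, and phenotype both. If the gene is reported to be essential or the deletion very sick, suspect suppressors in these two, which would also fit the others retaining a copy. Rescue with the gene on a plasmid is the best evidence that a phenotype comes from your deletion.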